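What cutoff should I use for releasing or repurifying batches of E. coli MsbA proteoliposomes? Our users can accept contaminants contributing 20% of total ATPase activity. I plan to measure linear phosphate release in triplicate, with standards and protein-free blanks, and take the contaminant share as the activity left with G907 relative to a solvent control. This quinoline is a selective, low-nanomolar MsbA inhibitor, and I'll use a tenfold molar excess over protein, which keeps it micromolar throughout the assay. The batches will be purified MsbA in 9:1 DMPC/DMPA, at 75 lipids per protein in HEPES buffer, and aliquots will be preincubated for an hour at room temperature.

A cutoff of 20% residual activity would match the users' tolerance if G907 silenced all the MsbA and spared everything else. Selectivity supports the second condition. Standards, blanks and linear rates cover phosphate background and substrate depletion, and the solvent control covers the vehicle. But does the quoted potency establish complete inhibition in these particular membranes?

G907 is hydrophobic and binds within the transmembrane region, so its effect can depend on the protein's surroundings. DMPC melts near 24°C and DMPA raises that transition, leaving these crowded bilayers probably at least partly gel-like during preincubation. Access to the pocket, and the conformations MsbA adopts, could differ considerably from those under the conditions that gave nanomolar inhibition.

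Does the excess settle it? Tenfold rules out simply running short of inhibitor, but a nominal micromolar concentration says little about availability at a buried site. It also amounts to about one drug molecule per seven or eight lipids, potentially enough to alter the bilayer. An hour helps equilibration without guaranteeing full inhibition.

Any MsbA that stays active will be counted as contaminant. If inhibition levels off at 70%, a perfectly pure batch reads as 30% contaminated, and repurification will never make it pass. That is only a risk, but triplicates cannot expose it.

Before fixing a cutoff, I would therefore run the exact protocol once on a reference of extensively purified MsbA, polished until its specific activity is constant and reconstituted identically. Call its residual fraction f. A batch with residual fraction r then has an estimated contaminant share of (r − f)/(1 − f).

If f is near zero, use the 20% cutoff. If it is appreciable but reproducible, with inhibition well above assay noise, release batches when r is at most 0.2 + 0.8f and repurify the others. If inhibition is weak or erratic, drop G907 as the release test and estimate contaminant activity from a catalytically dead MsbA preparation processed in parallel.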